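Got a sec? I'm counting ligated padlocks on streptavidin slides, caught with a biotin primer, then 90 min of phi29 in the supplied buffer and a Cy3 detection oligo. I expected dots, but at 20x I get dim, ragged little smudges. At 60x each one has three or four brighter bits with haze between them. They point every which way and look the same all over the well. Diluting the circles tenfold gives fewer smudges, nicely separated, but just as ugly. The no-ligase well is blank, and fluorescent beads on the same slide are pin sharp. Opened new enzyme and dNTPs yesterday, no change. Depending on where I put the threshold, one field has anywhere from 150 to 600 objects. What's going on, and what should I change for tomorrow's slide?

Each smudge is most likely one real product that has sprawled over the surface instead of balling up, and your threshold is splitting its lobes. Your controls argue against crowding, optics and bad enzyme, and flow would have lined them up.

Tomorrow, use the diluted circles and run these beside an unchanged well:

1. Include 15% PEG 4000 during amplification: 15 µL of 50% stock per 50 µL reaction, replacing water. This is my best bet for bright, round dots, possibly because it keeps the growing strand off the surface so it can coil. The shape survives washing. The optimum may vary with the slide, so try 10% and 20% too.
2. Reduce sticking. After primer capture, block for 30 minutes with 1% biotin-free BSA, then include 0.2 mg/mL BSA and 0.05% Tween 20 in the reaction.
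3. Block as above, but amplify for 30 to 45 minutes, since shorter strands sprawl less.

Choose by spot count, brightness and roundness. I wouldn't order a compaction oligo, which ties repeats together but tends to give far fewer countable spots than PEG on these slides. If blocking alone works, the surface was to blame. Should nothing help, amplify in a tube and settle the products onto a positively charged slide.

For existing images, blur to about the smudge size and merge maxima within 1 to 2 microns, checking that counts fall tenfold with your dilution.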